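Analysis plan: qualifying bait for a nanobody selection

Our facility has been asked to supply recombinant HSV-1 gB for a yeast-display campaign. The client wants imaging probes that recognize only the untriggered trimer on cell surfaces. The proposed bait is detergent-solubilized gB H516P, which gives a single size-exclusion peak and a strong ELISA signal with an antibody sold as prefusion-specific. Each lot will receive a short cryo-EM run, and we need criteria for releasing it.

**Bait.** We will replace H516P with full-length S392C/A527C, containing no added proline. Untriggered gB is closed and, like postfusion gB, depends on straight central helices. Breaking them with proline produces the splayed, primed intermediate, so the proposed bait would present the wrong shape. The disulfide instead fastens domain II to the helix in its closed position and should give an essentially uniform population.

**Reference.** Unmodified residues 31–904 will be expressed in human cells and extracted in parallel, using DDM/CHS at pH 8. About four fifths should be closed. Support for that figure is limited, so we will measure it ourselves and watch for aggregates that escape particle picking.

**Release.** Prefusion-like particles will be subclassified in three dimensions and counted. A lot passes if its interpretable classes match closed wild type, with a sealed top and straight, tightly packed helices. A cracked top, bent helix tips and weak tethering-helix density indicate priming. ELISA cannot decide release, because the antibody may recognize both conformations.

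**Follow-up.** Hits will be retested on wild type, since the cross-link distorts the loop around residue 392. The existing H516P lot will serve to remove binders that also recognize primed gB.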